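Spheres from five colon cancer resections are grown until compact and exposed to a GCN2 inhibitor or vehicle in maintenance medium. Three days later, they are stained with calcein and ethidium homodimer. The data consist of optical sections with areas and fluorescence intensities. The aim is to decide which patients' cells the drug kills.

The usual analysis subtracts vehicle from drug in maintenance medium, but that medium often contains Y-27632, which can block the very death being measured.

Outer cells consume nutrients, leaving the core dependent on GCN2 without added starvation. The signal should therefore be central, so measure core and rim separately:

F = integrated density − (object area × mean background).

A low F can mean either insensitivity or rescue by the supplement. Separating these requires varying the supplement. Wash formed spheres, restore Y-27632 to half, and give each half drug or vehicle for 72 hours. For each half, calculate:

D = mean core F with drug − mean core F with vehicle.

If withdrawal is tolerated and size and compaction match, a clearly positive D only without Y-27632 indicates masking.

Two further conditions matter. Killing seems to need functional TP53, so genotype each culture. The drug must also work, so verify that it blocks starvation-induced ATF4. Glutamine restriction remains exploratory, since labs find opposite effects on survival.

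These premises rest on slim evidence amid mixed reports, so measure both differences for every patient.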